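To learn how leaky the gut is, physiologists measure phosphate crossing a piece of mouse intestine. At low millimolar concentrations, it is tempting to credit all of it to diffusion between cells. But carriers keep working even when saturated, so the tissue seems leakier than it is.

Biochemists track the enzyme Sirt4, which strips chemical tags from peptides, by a fragment released from its cofactor. One kind of tagged peptide also provokes that release while keeping its tag, so the enzyme seems too productive. Both measurements give one contributor credit for the work of two.

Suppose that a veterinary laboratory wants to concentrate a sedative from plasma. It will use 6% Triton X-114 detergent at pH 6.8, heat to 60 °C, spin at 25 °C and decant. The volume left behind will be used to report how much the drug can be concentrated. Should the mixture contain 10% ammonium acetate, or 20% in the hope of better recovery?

Here, too, a total is named after one ingredient: whatever stays in the tube is called extract. Anything else that stays will enlarge it. What stays depends on a peculiarity of this mixture. At 10% salt, the detergent lies beneath a single watery layer. At 20–30%, it can lie between two, and pouring removes only the upper one. The lower one, like the carriers' cargo or the surplus fragments, joins the total, diluting the drug and making the method look weak.

The laboratory should start at 10%, where decanting suffices. If recovery demands 20%, it should count the layers in a pilot tube and pour off the top one. It should then pass a microsyringe to the bottom and slowly withdraw the lower watery layer before measuring or diluting the extract.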